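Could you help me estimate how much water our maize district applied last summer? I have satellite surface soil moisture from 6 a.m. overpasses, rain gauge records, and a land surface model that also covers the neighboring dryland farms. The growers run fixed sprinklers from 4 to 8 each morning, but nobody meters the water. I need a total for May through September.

The natural first attempt is to add water at a constant rate until the model matches the satellite. Here that could overstate the total by about half. Morning pulses can keep modeled soil wetter on average than equal water trickled continuously, and compensating for just 0.01 cm³/cm³ can add 20% or more to the estimate.

Build the 4–8 a.m. schedule into every candidate run. Check model–satellite offsets over the dryland farms, but don't rescale your observations to an unirrigated model, which would erase the signal.

For each window of 16–24 days, draw about 100 amounts from a range balanced around plausible use. Weight each run by exp(−Σ(observed − simulated)²/(2σ²)), where σ is the observation error standard deviation. Normalize the weights, subtract rain from the weighted mean water input, and resample states for the next window. Add up the windows.

Findings on the timing effect differ between labs, so test your model first. Simulate a known morning-watered season and retrieve it under both schedules. Compare seasonal totals, because weekly correlation can stay excellent despite a large bias.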